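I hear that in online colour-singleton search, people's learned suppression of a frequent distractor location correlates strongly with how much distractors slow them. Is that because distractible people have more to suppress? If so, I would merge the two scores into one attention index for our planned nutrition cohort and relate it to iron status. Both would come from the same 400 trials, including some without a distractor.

Expect a correlation near .6. Your explanation is possible, but both scores contain the same rare-location mean, so shared noise certainly contributes and might account for much of it. That overlap cannot justify merging them.

Suppression is also unreliable individually, especially without bivariate outliers, so estimate split-half reliability with and without them. If √(suppression reliability × iron measure reliability) is below what your cohort can detect, improve the task first. If reliability is adequate, calculate suppression and capture from different halves of the rare-location trials, and report suppression's correlation with iron both raw and controlling for capture.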